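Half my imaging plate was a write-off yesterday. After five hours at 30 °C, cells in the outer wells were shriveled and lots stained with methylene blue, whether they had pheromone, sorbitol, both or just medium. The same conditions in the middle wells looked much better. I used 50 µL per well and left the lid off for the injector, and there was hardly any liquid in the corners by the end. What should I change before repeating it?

Evaporation is the thing to fix. With 50 µL uncovered for five hours, the outer wells dried enough to concentrate the medium and kill cells, which is why even the medium-only controls suffered.

1. Keep the plate covered. If you only need one addition, inject or pipette it, then put on the lid or an optically clear, gas-permeable seal. If the injector needs access throughout, use a pre-slit or pierceable film approved for your instrument.

2. Increase the volume to 150 to 200 µL for a 96-well plate, or about 80 µL for a 384-well plate, leaving room for the injection. Scale the pheromone and sorbitol to keep their final concentrations, and keep the cell number per well the same.

3. Fill the outer ring with sterile water or medium and use only the inner wells. On a 384-well plate, give up two rings. Fill any moat or spaces between wells too.

4. Humidify the chamber if you can, and let it reach 30 °C beforehand. Prewarm the plate and lid to limit condensation and focus drift.

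5. Spread each condition's replicates across the plate, so any remaining gradient doesn't look like a treatment effect.

Before using more pheromone, do a five-hour mock run with untreated cells in the new setup. Weigh the plate before and after, aiming for less than about 5% liquid loss, and compare volumes and methylene blue staining between the outermost sample wells and the center, since weight alone can hide local drying. If volumes hold but cells still die near the edge, check for uneven heating.

If the plate has to stay open, overlay the wells with mineral oil, first checking that injections get through and mix and that the pheromone response is unchanged.

Treat yesterday's middle wells as preliminary. They probably lost water too, which raises osmolarity and pheromone concentration, so even your unstressed controls may have been mildly stressed.

Stain the repeat too. If death persists only in wells given both treatments, try 0.5 to 0.75 M KCl as the osmolyte, since sorbitol plus high-dose pheromone can kill cells that tolerate either alone.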